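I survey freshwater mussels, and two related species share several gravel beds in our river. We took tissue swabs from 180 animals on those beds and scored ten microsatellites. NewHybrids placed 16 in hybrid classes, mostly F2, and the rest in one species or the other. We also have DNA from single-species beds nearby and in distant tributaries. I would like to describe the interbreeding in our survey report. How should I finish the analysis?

First establish whether any of these mussels are hybrids. With about ten microsatellites, NewHybrids can mislabel roughly a tenth of pure individuals, which would account for all 16. Separate species can mutate to identical allele lengths, so even confident calls may reflect chance sharing.

1. Genotype your nearby and distant references, and simulate parentals, F1s, F2s and backcrosses from them.
2. Analyze these with your original settings. The fraction of simulated parentals called hybrids is f. You need your own value because the figure of a tenth rests on limited evidence.
3. Compare 16 with 180 × f. A count within the uncertainty of that expectation does not establish interbreeding.
4. Run Structure with K = 2. Leave calls it does not share unresolved, since it can miss real hybrids.
5. Repeat the analyses on subsets, and with and without references. Distrust assignments that change.
6. If possible, type the candidates and references at thousands of SNPs, where recent hybrids should show mixed ancestry.

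Until they are confirmed, report the 16 as putative hybrids and draw no conclusions about fertility.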